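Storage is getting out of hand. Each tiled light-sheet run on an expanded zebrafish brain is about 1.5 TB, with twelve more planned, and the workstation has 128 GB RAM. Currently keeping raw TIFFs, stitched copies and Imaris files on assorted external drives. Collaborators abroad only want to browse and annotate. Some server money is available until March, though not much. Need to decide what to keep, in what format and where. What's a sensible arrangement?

I'd keep two copies per brain, a raw archive and a stitched multiscale OME-Zarr. Twelve more runs mean 18 TB raw, often roughly halved by lossless compression.

- Put raw data, metadata and stitching transforms in institutional cold storage, with checksums and a second copy elsewhere.
- Spend the money on a NAS with about 60 TB usable in RAID 6, unless institutional hosting is cheaper.
- Convert using Zstd compression and 64 to 128 voxel chunks, sharded if supported. BigStitcher fuses blockwise, so your RAM is enough.
- Give collaborators browser access through WEBKNOSSOS for shared annotation, or Neuroglancer for mostly browsing. Ask IT about outside access before buying.

Test one brain end to end, including a restore, then delete stitched TIFFs and inactive Imaris files, exporting any annotations first.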